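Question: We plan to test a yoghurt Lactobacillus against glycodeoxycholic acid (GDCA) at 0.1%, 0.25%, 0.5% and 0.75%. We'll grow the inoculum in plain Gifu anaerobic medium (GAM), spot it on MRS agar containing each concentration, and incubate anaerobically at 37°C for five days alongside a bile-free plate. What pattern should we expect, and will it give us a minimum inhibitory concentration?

Best answer: These doses bring to mind assays in which the medium slowly stiffens until fair samples can't be taken. Liquid GAM with 0.1% GDCA can do this, by an unknown mechanism and on limited evidence. Six-hour OD600 assays therefore use 0.05%, while the related taurodeoxycholic acid can stay at 0.1%.

That failure requires a GDCA-containing liquid that you need to sample. Your broth contains no GDCA, and the cells meet it only on a surface that is meant to be solid.

Go ahead with the whole series. Expect growth on the control, and on test plates up to a limit that depends on your strain. The lowest concentration preventing visible growth is your answer. If every plate supports growth, report it as above 0.75%.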